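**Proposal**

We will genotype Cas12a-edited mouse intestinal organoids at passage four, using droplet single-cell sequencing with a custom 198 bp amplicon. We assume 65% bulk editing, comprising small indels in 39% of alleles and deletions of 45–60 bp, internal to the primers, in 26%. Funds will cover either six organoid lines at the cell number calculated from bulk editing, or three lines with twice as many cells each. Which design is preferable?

**Review**

The six-line design assumes that a mixture keeps its proportions through a new amplification procedure. Sequences often differ consistently in how well they come through, and the weaker ones are undercounted in every replicate. When plant transcripts are amplified and cloned, for example, the form that is commonest in the tissue can be a minority of clones with one primer and the majority with another.

Here I would watch the longer deletions, which leave products of 138–153 bp. If they are missed, all six lines could yield too few cells called as edited, and true knockouts could contaminate the unedited comparison group.

Intact primer sites do not guarantee detection. Short droplet amplicons can substantially under-report deletions above about 40 bp, probably because the shortened products supply too few reads. The evidence is slight and comes from another system, so for these organoids it remains a suspicion.

I recommend three lines, with cell numbers checked against 39% reported editing, your small-indel frequency. Begin with one line, sequencing the same suspension in bulk and in droplets. If the bias operates, the droplet histogram should be deficient specifically in long deletions. If they are recovered in proportion, drop the discount and return to six lines.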